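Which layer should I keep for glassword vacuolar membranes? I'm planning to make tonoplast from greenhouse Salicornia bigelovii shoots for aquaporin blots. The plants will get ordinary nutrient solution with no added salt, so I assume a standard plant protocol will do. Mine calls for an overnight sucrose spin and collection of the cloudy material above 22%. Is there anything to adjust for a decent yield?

Yes, you need to look deeper in the tube. Even without added salt, S. bigelovii shoots give tonoplast that bands around 26–31% sucrose on overnight gradients, at an estimated 1.12 g/mL. Keeping only what floats on 22% could cost you much of it, although exactly how much isn't known.

Grind the shoots in buffer adjusted with sucrose to the osmolality of their sap, and bring the microsomes down at 100,000 × g. Put them on a continuous 20–45% sucrose gradient for 14 hours at 100,000 × g and 4°C. Draw off twelve 2 mL fractions and check their densities on a refractometer.

Cloudiness won't identify the membrane, so probe all twelve for V-ATPase, along with plasma membrane H⁺-ATPase and thylakoid PsbA to track contamination. Load equal volumes and express each V-ATPase band as a percentage of the summed signal. That tells you where the bulk is, whereas equal protein tells you only where it is enriched. Combine the fractions under the V-ATPase peak and use them for your aquaporin blots.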